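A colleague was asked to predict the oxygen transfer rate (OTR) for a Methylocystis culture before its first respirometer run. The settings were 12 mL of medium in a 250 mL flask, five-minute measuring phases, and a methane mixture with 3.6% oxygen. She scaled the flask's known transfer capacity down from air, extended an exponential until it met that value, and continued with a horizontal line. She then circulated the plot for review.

Each OTR point is obtained by shutting the valves while the cells consume headspace oxygen. At 3.6%, the proportional loss is roughly six times that in air, and oxygen also trends downward as the culture becomes more active. The plot's sharp junction overlooks this fading driving force. Keep the ceiling as an approximation, but redraw the curve to leave the exponential early and level out over hours. Depletion is only a likely contributor, and the duration is uncertain. After the run, locate where ln(OTR) loses linearity and compare that with the unprocessed oxygen signal.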